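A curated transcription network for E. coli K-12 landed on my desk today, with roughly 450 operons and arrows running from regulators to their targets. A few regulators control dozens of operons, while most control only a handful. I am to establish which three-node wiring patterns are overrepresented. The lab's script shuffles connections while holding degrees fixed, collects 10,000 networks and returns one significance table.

These tables come from a walk in which two arrows trade targets, then another two, with a snapshot saved every so often. If the walk lingers, my 10,000 snapshots hold little independent information, and an ordinary count can look extreme. One walk may look healthy even when trapped.

So I will do at least four, each with its own seed, and log the counts at every snapshot. I want the same distribution shape, mean, standard deviation and significant patterns from all of them. Otherwise I will raise the number of trades before and between snapshots, and record "unresolved" if the differences remain. Agreement will reassure me without proving uniform sampling.

I must also read the code to see whether it divides by the total number of connected triads. That total shifts during shuffling and can even reverse a verdict. I am choosing raw counts now, with concentration as a secondary result.

My p-values will be (b + 1)/10,001 for b snapshots at or above the real count, Bonferroni-corrected for 13 patterns and listed for each walk.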